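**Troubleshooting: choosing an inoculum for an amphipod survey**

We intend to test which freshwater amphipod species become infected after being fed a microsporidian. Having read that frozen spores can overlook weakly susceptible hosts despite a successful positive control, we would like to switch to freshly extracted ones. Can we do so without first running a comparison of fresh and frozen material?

Yes. Fresh spores are the sensible default, though not proven better side by side. The loss is known in nematodes, where Nematocida ausubeli stored for a month at −80°C can miss Oscheius tipulae while infecting virtually all Caenorhabditis elegans. For amphipods, that is grounds for checking negatives. A preliminary comparison is needed if you want to rely on negatives from frozen stock.

Switch now, giving equal doses within two hours of extraction. Always include unexposed animals, a permissive host and your least susceptible known host, and accept negatives only when both hosts become infected.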